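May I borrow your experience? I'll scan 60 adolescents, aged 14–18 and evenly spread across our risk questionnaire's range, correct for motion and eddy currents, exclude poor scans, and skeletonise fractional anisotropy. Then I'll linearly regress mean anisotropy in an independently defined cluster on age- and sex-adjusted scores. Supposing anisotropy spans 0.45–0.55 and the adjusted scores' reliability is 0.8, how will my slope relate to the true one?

I first wonder whether a few extreme participants could set the slope. With sixty evenly spread scores, even an endpoint has a leverage of only about 0.07, and anisotropy spanning 0.45–0.55 leaves little room for wild values. Adjustment is unlikely to change that much, so I'd dismiss this.

Next I ask what separates my measured predictor from the true one. A reliability of 0.8 means a fifth of its variance is error. That error averages out of the covariance with anisotropy, but stays in the score variance by which I divide, so it flattens the slope. Random error in anisotropy only widens the interval.

Could high scorers also differ by moving more? That error wouldn't cancel, but after correction and exclusion I'd expect it to be secondary, and the motion estimates allow a check. The independently defined cluster avoids inflation from selecting voxels.

I'd expect your slope to have the true sign and about 0.8 of the true magnitude, apart from sampling error, assuming questionnaire errors are unrelated to true scores and anisotropy. Dividing by 0.8 raises it by 25% and gives an approximately corrected slope, with a correspondingly wider interval.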